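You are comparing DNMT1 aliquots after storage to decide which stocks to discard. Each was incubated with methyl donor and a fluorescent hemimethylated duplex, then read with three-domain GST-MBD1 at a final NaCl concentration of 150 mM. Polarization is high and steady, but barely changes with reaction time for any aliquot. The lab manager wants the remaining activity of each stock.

Reporting these stocks as inactive could send good enzyme to the bin.

**Likely cause.** The tandem fusion barely distinguishes substrate from product at 150 mM NaCl, probably because of nonspecific electrostatic binding. Even complete conversion could look flat.

**Check.** Compare pure hemimethylated and fully methylated probes at 400 mM NaCl with 1.5 µM fusion. Not every lab sees the same behavior, so confirm that yours separate. If necessary, titrate to several micromolar across 150 to at least 400 mM salt. Choose a large ratio of dissociation constants with product still nearly saturable, and set the fusion near their geometric mean. Adding competitor DNA instead is untested.

**Remedy.** Repeat the reactions without NaCl, which inhibits DNMT1. At each time point, add an equal volume of 3 µM fusion in 800 mM NaCl. This halts the reaction, releases enzyme-bound probe and makes binding selective. Read after 10–15 minutes beside 0–100% product standards, confirming that they are linear. Compare initial rates with fresh enzyme before discarding anything.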